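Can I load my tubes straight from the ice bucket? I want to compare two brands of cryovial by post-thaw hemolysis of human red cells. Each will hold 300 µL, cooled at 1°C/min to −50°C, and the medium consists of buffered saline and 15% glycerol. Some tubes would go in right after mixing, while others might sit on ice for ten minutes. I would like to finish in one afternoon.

Loading straight from ice is standard, and it goes wrong when the glycerol medium also contains 110 mM β-PMP-Glc. That additive needs a timed 5–10 minutes at room temperature to keep about half the red cells intact, and cold or immediate loading wastes it.

Your medium is just glycerol in saline. Small samples slowly frozen in it lose about two thirds of their cells, and chilling or skipping the incubation makes little difference. Intermix the two brands in the rack and load from the bucket as you planned.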